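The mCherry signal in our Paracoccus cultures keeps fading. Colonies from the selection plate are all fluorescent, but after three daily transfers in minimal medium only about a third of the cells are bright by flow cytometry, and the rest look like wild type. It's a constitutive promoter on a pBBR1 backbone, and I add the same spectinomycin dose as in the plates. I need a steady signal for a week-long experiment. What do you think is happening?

The cells are most likely losing the plasmid because spectinomycin isn't selecting well in your minimal medium. A dose that works on plates can fail in a medium with different salts and pH, and cells freed from making mCherry then take over. Next likeliest are mutants that keep the plasmid but have broken the reporter. Poor aeration or lower promoter activity would tend to dim the whole population instead of splitting it.

To tell these apart, plate the faded culture without antibiotic, patch about fifty dark colonies onto your usual selection plates, and PCR a few for the backbone. Also inoculate wild type into minimal medium with and without spectinomycin, at your normal transfer density.

1. If the dark colonies are sensitive and lack the plasmid, it is plasmid loss, and wild-type growth in the drug confirms weak selection. Test fresh spectinomycin at two, four and eight times your dose, and use the lowest that stops wild type while your strain grows well. If none does, try a kanamycin version of the vector.
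2. If they are resistant and retain the backbone, sequence the promoter and mCherry. For a broken reporter, use a weaker promoter to reduce the burden, since more antibiotic won't help.
3. If they are resistant but lack the plasmid, you have spontaneous resistance or a contaminant. Check by 16S sequencing, restart from a purified colony, and change marker if it recurs.

For a week-long experiment, I'd start building a single-copy chromosomal reporter now, using mini-Tn7 if your strain has a suitable site downstream of glmS, or recombination at a neutral locus. It will be dimmer, but should hold without antibiotic.

If you need to run sooner, use the corrected dose, start each replicate from a fresh bright colony, and keep precultures short. Use smaller dilutions if the design allows, since loss accumulates with generations. Check the bright fraction daily at the same growth stage, aiming to stay above 95%.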